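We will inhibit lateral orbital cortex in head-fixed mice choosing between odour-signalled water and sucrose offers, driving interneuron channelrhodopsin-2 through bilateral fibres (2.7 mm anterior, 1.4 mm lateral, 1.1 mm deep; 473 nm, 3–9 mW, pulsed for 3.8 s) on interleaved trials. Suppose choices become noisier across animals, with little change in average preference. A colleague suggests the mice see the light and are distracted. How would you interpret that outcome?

Interleaved optogenetic inhibition assumes that light matters only through the opsin. That is automatically true of visual distraction in a brain slice, but an awake mouse has retinas that can detect blue light escaping from connectors or scattering through tissue. Frontal fibres sit near the eyes, so the colleague's mechanism is real, and interleaving does not cancel it.

To explain the result, however, the glow would have to disrupt trained, odour-guided choices repeatedly across animals. It predicts nothing about reward and does not obscure the cues, so habituation is likely. Substantial distraction should also tend to cause missed trials, delayed licking and errors on trivially easy offers, and to fade across sessions. A persistent loss of consistency with normal engagement would fit it poorly. Heating is a similarly weak candidate, since a few milliwatts of pulsed light should warm tissue by roughly a degree at most, usually much less.

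The method also relies on inhibition staying within the intended region. Fibre tips at 1.1 mm probably sit above lateral orbital cortex, which is appropriate for illuminating it, but nearby frontal tissue could be affected if it also expresses the opsin. Histology determines how narrowly the effect can be assigned. Interneuron activation itself is a dependable way to suppress local cortical output.

The likeliest interpretation is that inhibiting this region makes choices less consistent without systematically changing the relative worth of sucrose and water. Distraction is the less likely explanation, although unchanged preference alone does not exclude it. Identical illumination in opsin-negative mice, with shielded connectors, would settle the point and should show little effect. The result would support a contribution to reliable choice, without showing whether the affected step is valuation, comparison or the suppression of habits such as favouring one side.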